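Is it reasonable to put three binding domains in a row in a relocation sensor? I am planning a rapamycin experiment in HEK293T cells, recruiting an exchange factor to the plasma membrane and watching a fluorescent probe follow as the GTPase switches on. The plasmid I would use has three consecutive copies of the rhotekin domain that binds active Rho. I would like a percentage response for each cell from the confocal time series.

Yes, that construct suits the job. The case where plain repeats cause trouble involves a Cdc42 sensor: two back-to-back WASp CRIB domains are already at the plasma membrane before stimulation in HeLa cells expressing a recruitable Cdc42 activator. For that sensor, one CRIB on dimericTomato is the better starting design.

Yours is built from rhotekin, and the three-copy rhotekin sensor relocates reversibly in HEK293T cells. Repeats are the right format for it, so there is nothing to redesign.

Cotransfect a membrane marker, take a few baseline frames, then add rapamycin and keep recording until the response levels off. Use the marker to leave out cells that change shape enough to disturb the reading, since Rho activation can make cells contract. For the others, measure a patch of cytosol before and after recruitment and subtract background from each value. The percentage you want is 100 × (1 − after/before). Go ahead with the three-copy plasmid as it is.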